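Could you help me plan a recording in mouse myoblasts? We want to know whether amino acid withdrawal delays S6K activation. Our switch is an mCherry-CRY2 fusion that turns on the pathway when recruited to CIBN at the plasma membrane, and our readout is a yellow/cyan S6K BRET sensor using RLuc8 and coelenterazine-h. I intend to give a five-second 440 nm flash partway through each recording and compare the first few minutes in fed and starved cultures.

I would build this around 490 nm stimulation. In HeLa cells carrying an ERK sensor with your donor and substrate, five seconds of 440 nm light, roughly 1 to 2 mJ/cm², reduces cyan luminescence and increases the ratio without any photoswitch. Emission returns within two minutes, which overlaps the period you want to compare. The loss of light originates in the luciferase reaction and requires neither sensing domains nor fluorescent proteins. Illuminated coelenterazine-h might transiently modify RLuc8, or the flash might break down substrate that is later replaced. Your myoblasts could therefore show an apparent early response that hides a real delay.

1. Fit a 490 nm band-pass filter that rejects 440 nm. This is the most important change. CRY2 absorbs less strongly there but still switches on, and the ERK sensor's cyan signal and ratio tolerate even five seconds at 180 µW/cm².

2. Measure the intensity at the sample and begin with one pulse of 100 ms at 55 µW/cm². That is a practical dose for recruiting CRY2 fusions and activating S6K.

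3. In separate fed and starved dishes, image mCherry before and after the pulse. Movement to the plasma membrane tells you the switch works without relying on luminescence.

4. Test your own sensor and cell type by preparing myoblasts that express the reporter but lack CRY2, again in both media. Add coelenterazine-h, collect a baseline, apply the same pulse and keep recording for three minutes. Inspect cyan, yellow and yellow/cyan.

5. If the ratio responds in those cells, shorten or weaken the pulse, then go through steps 3 and 4 again.

Run the fed and starved cultures with one shared 490 nm setting that gives visible recruitment and a steady reporter-only ratio in both media.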